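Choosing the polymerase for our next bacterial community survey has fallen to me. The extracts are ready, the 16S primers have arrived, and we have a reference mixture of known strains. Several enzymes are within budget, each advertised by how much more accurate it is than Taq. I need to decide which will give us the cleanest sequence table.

Which mistakes will reach that table? Denoising should clear most miscopied bases, and those are all the advertisements describe. Chimeras often evade filtering, and an enzyme with half the base errors can produce many times more of them. I'll have to count them myself.

I'll sequence the reference mixture with each enzyme at matched cycle numbers, list all possible two-parent hybrids, and find the percentage of reads fitting a hybrid at least three bases better than any true sequence. The lowest percentage wins, provided yield and denoised accuracy hold up.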